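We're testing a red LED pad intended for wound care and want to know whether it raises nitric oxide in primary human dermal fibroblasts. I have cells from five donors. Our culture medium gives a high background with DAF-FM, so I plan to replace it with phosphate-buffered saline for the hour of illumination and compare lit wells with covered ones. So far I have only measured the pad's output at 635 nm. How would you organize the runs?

Choose the cells' fuel before spending donor material. Plain saline removes it, which could make a working pad look inactive. Provisionally, expect about 15% more signal with pyruvate, no response without substrate, and up to a fifth less with succinate. That guidance comes from a single retinal line, wavelength and probe, so fibroblasts need a pilot.

1. Expose at 37°C in DPBS with 8 mM sodium pyruvate and 5 µM DAF-FM diacetate, starting at 0.8 mW/cm² for 60 minutes.
2. On that plate, also test no substrate and any fuel you prefer, each with covered shams. Glucose is not a proven replacement.
3. Include a nitric oxide scavenger and illuminated dye without cells.
4. Read immediately and over several hours, using slopes for production rates.
5. Report raw signals and 100 × (exposed − sham)/sham by buffer and time.

Size the donor experiment from the matching buffer, then vary dose at constant irradiance. If shams are dim and nothing rises, retest with pyruvate first. None of this establishes what happens in a wound.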